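Fly researchers naturally assume that if extra protein in clock cells changes daytime activity, that protein has a particular role. Yet unrelated proteins can produce the same shift, possibly through the strain of expression, which ordinary parental controls never experience.

Blood researchers can likewise trust an antibody stain because a tube lacking the antibody stays dark. But cultured mast cells capture even irrelevant antibodies, probably through their granules, and get misidentified.

In both fields, comparing something with nothing leaves open whether anything similar would have worked.

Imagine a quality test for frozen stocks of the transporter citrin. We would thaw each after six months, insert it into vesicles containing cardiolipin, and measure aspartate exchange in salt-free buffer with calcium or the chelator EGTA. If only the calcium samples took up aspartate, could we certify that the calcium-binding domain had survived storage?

We could not, because this test also compares something with nothing. Calcium's counterpart to strain or stickiness is balancing negative lipid charge. Without divalent ions, these vesicles can stop transporting, apparently becoming unstable. Calcium rescues uptake even when the domain is missing, so damaged stocks could pass.

The appropriate stand-in is magnesium, at about 1.5 mM free in both samples. Also test citrin deliberately lacking the domain, since any shared response says nothing about that domain's health. With magnesium, even intact citrin transports equally well with or without calcium, so use this assay to certify transport only, and measure calcium binding separately.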